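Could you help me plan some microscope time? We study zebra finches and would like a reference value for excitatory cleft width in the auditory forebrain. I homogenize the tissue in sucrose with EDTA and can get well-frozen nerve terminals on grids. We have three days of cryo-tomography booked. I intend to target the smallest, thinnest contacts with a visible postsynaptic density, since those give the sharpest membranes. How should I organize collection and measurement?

Broaden your targets to include terminals attached to a closed postsynaptic sac. The thinnest contacts often carry only an open scrap of membrane, and their clefts can be roughly a third wider than native while the density still looks fine. Closed partners tend to preserve the spacing. That expectation rests on limited rat work, so test it in your birds.

1. Spin each homogenate at 800 g for 10 minutes and freeze the supernatant, which retains both forms.
2. Image both from every bird, so that they share age, buffer and handling.
3. Scroll through each reconstruction before measuring, and score the postsynaptic side as sealed, open or uncertain.
4. Keep separate averages, and look for a consistent open-minus-sealed difference from bird to bird.
5. Compare sealed contacts with intact finch synapses, for example in milled, vitrified tissue. If neither class agrees, review the buffer, sampled region and measurement settings.

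Use the sealed average as your reference if it passes, and call it provisional until then. State your landmarks, since bilayer centers add about 4–5 nm to the surface gap.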